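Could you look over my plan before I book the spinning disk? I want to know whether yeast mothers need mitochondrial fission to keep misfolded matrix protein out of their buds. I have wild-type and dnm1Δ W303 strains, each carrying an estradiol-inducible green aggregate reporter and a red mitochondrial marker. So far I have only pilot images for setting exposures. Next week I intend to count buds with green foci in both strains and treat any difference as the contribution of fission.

That pair could give you the opposite of the right answer. Fusion continues in dnm1Δ and builds nets, where aggregates collect, so retention may look normal or improved. Correcting for bud mitochondrial volume will not remove this uneven distribution.

Make dnm1Δ fzo1Δ your main test, because it stays tubular without fission. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe the clustering that remains. Derive both from dnm1Δ to protect mitochondrial DNA, and keep that parent as a shape control. Verify tubules and absent fission with frames about ten seconds apart.

Induce for about 90 minutes, then track aggregate number and spread for at least another 90. Score buds receiving any focus in 150–300 cells per strain, and also compare mothers with equal starting counts.

Slower clustering plus greater inheritance would support a role for remodeling, and you should expect the strongest defect in dnm1Δ mgm1Δ. You cannot credit fission alone, since both doubles also lack fusion and Mgm1 shapes cristae.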